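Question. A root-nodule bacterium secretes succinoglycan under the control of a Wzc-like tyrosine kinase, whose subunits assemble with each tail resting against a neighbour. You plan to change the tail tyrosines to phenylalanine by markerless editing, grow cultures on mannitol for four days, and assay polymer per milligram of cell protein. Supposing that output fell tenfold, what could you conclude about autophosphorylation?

Model answer. An inserted cassette might disturb downstream genes, but markerless editing leaves none.

The real difficulty is that the altered residues may have two jobs. When one part serves two functions, changing it can disable both, and the whole defect gets credited to the intended one. Similarly, trimming the motif by which a protein docks on 14-3-3 seems to destroy binding in cells, partly because it also hinders the phosphorylation that binding needs.

Here the tyrosine hydroxyls accept phosphate, but may also grip the adjacent subunit. Losing that grip could lower output, and we would wrongly announce that phosphorylation stimulates secretion. The result would show only that these tyrosines matter.

Phenylalanine can in fact imitate phosphorylation, probably because both break the same contact, so the apparent direction can be reversed. That is only a suspicion for this species. To settle it, keep the tail intact and build three strains: the kinase's Walker A lysine changed to alanine, a phosphatase deletion, and both together. Measure polymer against the parent, and blot for kinase and phosphotyrosine. More polymer from the dead kinase and less from the deletion would indicate inhibition, and the reverse would indicate stimulation. The double mutant should match the dead kinase if the phosphatase works by undoing this kinase's activity.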